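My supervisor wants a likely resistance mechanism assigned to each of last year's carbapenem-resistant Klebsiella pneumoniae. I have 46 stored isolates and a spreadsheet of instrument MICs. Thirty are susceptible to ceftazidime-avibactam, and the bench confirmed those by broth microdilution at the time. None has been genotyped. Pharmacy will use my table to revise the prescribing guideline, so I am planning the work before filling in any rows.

It would be quick to mark those thirty as free of metallo-β-lactamases (MBLs), given that avibactam cannot inhibit that class. But some strains making active NDM or VIM read as susceptible, apparently because the roughly 0.02 mM zinc in test media is insufficient. The confirmation plates could have had the same shortage.

First, I will provisionally enter KPC, OXA-48-like, or ESBL or AmpC with porin loss for the thirty, with MBLs still possible.

Second, and most important, all 46 get carbapenemase PCR that includes NDM, VIM and IMP. Dividing susceptible MBL carriers by all MBL carriers gives our local rate. It could be zero or approach one in four, and the cause of the highest rates is unknown.

Third, each susceptible carrier needs an activity test, since PCR can also detect a truncated gene. I will hold 10 µg meropenem disks for four hours in two broth suspensions, one containing 5 mM EDTA, then incubate them overnight on susceptible E. coli. Inactivation without EDTA, together with a zone at least 5 mm wider with it, points to a working MBL. A coexisting KPC or OXA-48-like enzyme could obscure the widening, so I will read this alongside the PCR and sequence doubtful cases.

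Fourth, only for active enzymes, I will run replicate MICs in plain broth and with 0.07, 0.12 and 0.17 mM added zinc sulfate, alongside control strains and growth controls. The requirement differs by strain and method, and an isolate that stays susceptible may still have an MBL. Supplementation has little evidence behind it, is unvalidated and may skew other drugs, so these values stay out of routine reports.

Finally, I will flag each carrier's susceptible result as unreliable and notify the treating team. My advice to pharmacy will be to test directly for MBLs before starting this drug, as nobody yet knows whether susceptible producers respond.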